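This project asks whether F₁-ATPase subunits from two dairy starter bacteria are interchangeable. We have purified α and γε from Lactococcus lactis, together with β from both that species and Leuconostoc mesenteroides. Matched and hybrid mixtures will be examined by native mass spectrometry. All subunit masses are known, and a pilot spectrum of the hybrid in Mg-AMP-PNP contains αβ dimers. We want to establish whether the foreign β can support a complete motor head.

**Primary outcome.** We will score the largest complex separately for every combination of β and nucleotide. Dimers will not count as success, because small disturbances at the nucleotide site can permit pairing yet prevent a detectable full ring. AMP-PNP itself can have this effect, so using it alone could make compatible subunits look incompatible.

**Conditions.** Both mixtures (α:β:γε at 3:3:1) will spend one hour at 4 °C in 2 mM MgCl₂, either without nucleotide or with 2 mM ATP, ADP, ATPγS or AMP-PNP. Spectra will be acquired gently in ammonium acetate with matching additives.

**Assignment.** Expected masses will equal γε plus one, two or three αβ pairs, with tags included and ε-free forms marked.

**Decision rule.** A hybrid α₃β₃γε complex under any condition will establish structural compatibility. Its absence will be interpreted only if the matched ATP control shows full rings at identical settings, and will be cross-checked by size-exclusion chromatography.

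**Uncertainty.** The AMP-PNP effect is not consistent between laboratories. The analyst must check whether it applies here using the matched series.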